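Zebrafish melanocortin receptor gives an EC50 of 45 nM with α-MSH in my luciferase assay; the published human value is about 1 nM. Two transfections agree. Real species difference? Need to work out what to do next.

It could be real, but you can't tell against a published number. Receptor expression and readout can shift an EC50 that far, and two transfections would share any peptide problem. Run the human and zebrafish receptors side by side, in the same vector, with fresh α-MSH and NDP-MSH from 1 pM to 10 µM and an empty-vector control.

- If human is also weak, suspect the peptide or assay. α-MSH oxidises and sticks to plastic, so compare old and fresh stocks, and dose in serum-free medium with 0.1% BSA. If both receptors stay weak, retest them in stable pools, since transient reporter assays can understate sensitivity, probably through uneven plasmid uptake.
- If human is near 1 nM and the fish receptor responds weakly to both peptides, suspect poor surface expression. Titrate its DNA, try the cells at 28 to 30 °C, and compare tagged receptors by surface ELISA.
- If surface expression is similar and the gap persists over three independent experiments, a species difference is likely. Matching NDP-MSH potencies would strengthen that case, and competition binding would show whether affinity explains it.

Check the subtype too. Zebrafish have two MC5 receptors, and their MRAP2 proteins alter MC4R signalling, with MRAP2b increasing sensitivity, so cotransfect it if yours is MC4R. The α-MSH sequence is conserved between the two species, but confirm that you and the paper used the same acetylated form.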